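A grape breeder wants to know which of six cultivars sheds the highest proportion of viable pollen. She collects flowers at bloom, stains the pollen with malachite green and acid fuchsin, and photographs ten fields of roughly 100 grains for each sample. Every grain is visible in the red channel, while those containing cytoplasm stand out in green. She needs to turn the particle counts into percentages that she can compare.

Suppose a sample contains V viable and A aborted grains. Red shows both, so its count is R = V + A, provided its minimum area admits the small aborted grains.

Green shows stained cytoplasm wherever it lies. In some cultivars, that includes small blobs beside viable grains, probably expelled during staining, which red does not register. If f blobs are counted per viable grain, then G = V(1 + f). It follows that:

Measured viability = 100 × G/R = true viability × (1 + f).

Thus one blob per five viable grains would make a true 60% read as 72%. Sample size cancels, so extra photographs cannot help. Because f depends on cultivar, rankings can change.

We must therefore bring f toward zero while preserving V and A. Only red needs to retain A, so set its minimum below the smallest aborted grain. Green needs only V, so raise its minimum to just below the smallest viable grain among all six cultivars.

This argument assumes that blobs are smaller than viable grains. Measure both, and count manually if they overlap.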